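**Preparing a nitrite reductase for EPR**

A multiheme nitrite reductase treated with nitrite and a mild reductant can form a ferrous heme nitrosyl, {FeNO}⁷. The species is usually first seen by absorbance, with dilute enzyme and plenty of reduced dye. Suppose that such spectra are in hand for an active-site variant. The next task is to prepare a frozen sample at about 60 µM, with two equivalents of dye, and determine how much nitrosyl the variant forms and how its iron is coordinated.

A sample that is simply mixed and frozen can understate the attainable nitrosyl two- to threefold. If the heme slowly releases NO, replacing it costs electrons. The dilute cuvette has reductant to spare, but concentrated enzyme drains its two equivalents, and the nitrosyl decays about as fast as it forms. The remedy is a large excess of NO donor, added after reduction, which pushes dissociation backward.

Variants may also need more than an hour to accumulate the nitrosyl, probably because slow loss of the proximal ligand pulls an unfavorable reduction forward.

1. Dissolve diethylamine NONOate (DEANO) at 20 mM in anaerobic dilute NaOH, at pH 11 or above. It releases NO when neutralized.
2. Rehearse the ratios below with about 10 µM enzyme in a capped 1 mm cuvette. Note when the heme spectrum levels off after donor addition. Five-coordinate nitrosyl gains absorbance at 375–380 nm and loses it near 410 nm. Dye oxidation is a poor guide because it also reflects turnover.
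3. Combine 60 µM enzyme, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7.
4. Wait 30 minutes and freeze a portion as a control.
5. Add about 30 equivalents of DEANO, nominally 1.8 mM, and account for dilution.
6. Incubate capped for 60 minutes, or until your rehearsed plateau, and freeze anaerobically.
7. Count spins by double integration against Cu-EDTA near 100 K at nonsaturating power. Look for about one spin per active site, with a line shape resembling the control's.

A sharp triplet at g = 2.01 and a broad feature near 2.07 indicate five-coordinate nitrosyl. Simulate any six-coordinate component too, since donor can alter the proportions.

These are working conditions, and evidence for full occupancy is limited, so count spins for each protein. The product may lie off the catalytic cycle. Enzymes that quickly form a stable nitrosyl need neither donor nor delay.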